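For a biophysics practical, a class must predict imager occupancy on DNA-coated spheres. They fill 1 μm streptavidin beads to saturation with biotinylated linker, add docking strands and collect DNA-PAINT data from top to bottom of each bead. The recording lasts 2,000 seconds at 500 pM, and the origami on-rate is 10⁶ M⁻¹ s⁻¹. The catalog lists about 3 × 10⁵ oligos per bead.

**1. Can the catalog value predict occupancy?**

No. It describes capacity, and imagers may reach only hundreds of sites on beads built this way, roughly a thousand times fewer.

**2. What replaces it?**

Join localizations persisting across frames into single events and total them over each bead. Simulate totals against site number using the imager's binding and release rates, then invert the relation.

**3. What would 350 events imply?**

Here k_on × c × t = 1, so expect roughly 350 accessible sites. That count depends on the assumed on-rate, which the occupancy calculation must also use.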